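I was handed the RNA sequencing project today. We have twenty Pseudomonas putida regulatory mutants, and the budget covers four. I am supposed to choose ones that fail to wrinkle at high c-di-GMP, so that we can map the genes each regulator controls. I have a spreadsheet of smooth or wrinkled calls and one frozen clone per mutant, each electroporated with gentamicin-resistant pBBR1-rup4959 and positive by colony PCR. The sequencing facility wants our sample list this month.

First I need to rebuild these strains by triparental mating, because the whole sample list depends on a working cyclase. Electroporation has been reported to rearrange this kind of rup4959 plasmid, while conjugation did not. Neither resistance nor PCR rules that out. I could end up sequencing cells whose c-di-GMP never rose and calling the difference a regulon. The report is from a single laboratory and gives no rate, so I will have to check our own stocks.

I will grow the plasmid-free mutants overnight at 30°C, and the E. coli donor and pRK600 helper at 37°C, each with its antibiotics. Wild-type and empty-vector matings go alongside.

For each cross, I will pool 0.75 mL of each partner, spin, rinse and take the pellet up in 50 µL LB. That goes onto a 0.45 µm filter on antibiotic-free LB agar for a night at 30°C.

Next I will wash the cells into 10 mL M9 buffer and plate dilutions on LB with nitrofurantoin at 100 µg/mL and gentamicin at 50 µg/mL. Chloramphenicol would be a poor counterselection because pRK600 confers resistance. Each parent plated alone must fail to grow.

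One clone cannot tell me whether a background splits into different types. I will streak at least 50 exconjugants each on selective LB, wait 48 hours at 30°C, and tally morphologies under the stereomicroscope, saving every type.

For anything smooth, old stocks included, I will recover the plasmid and compare its full sequence with the original. Then I will passage without gentamicin, find sensitive colonies, confirm loss by extraction, mate again and score 50 more. If they all wrinkle, the earlier plasmid was probably faulty and that mutant leaves my list. If they stay smooth, I will complement the mutation.

Only mutants that pass these checks get a sequencing slot. I will warn the facility that our list may be late.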